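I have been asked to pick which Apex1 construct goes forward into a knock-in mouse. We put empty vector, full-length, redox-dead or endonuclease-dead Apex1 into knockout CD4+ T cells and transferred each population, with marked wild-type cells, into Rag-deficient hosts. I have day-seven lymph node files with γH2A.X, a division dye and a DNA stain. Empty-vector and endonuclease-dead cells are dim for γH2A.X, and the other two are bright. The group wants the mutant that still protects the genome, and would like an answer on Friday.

My ranking depends on what a rescued cell looks like. If I scored the lowest γH2A.X as the best protection, empty vector would be a winner, which makes no sense.

Healthy T cells in rapid division carry plenty of this mark, since it reflects signaling from forks and breaks. An abasic site that Apex1 never cuts leaves the strand continuous. Add poor cycling and extra death, and a badly damaged population can look quiet. Rescue should therefore bring the signal up toward wild type. That makes redox-dead my provisional choice, but I need to work through the following.

First, I will anchor the scale with naive and activated wild-type cells, and confirm that the transfers began with equal numbers.

Second, I will calculate construct-bearing intensity divided by wild-type intensity for every host. Empty vector should fall below one, and a working construct should approach one and restore dye dilution.

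Third, I will compare cells of the same generation and DNA content. If the dimness vanishes there, cycling probably accounts for it. If it survives, lost repair signaling gains support, although selective death could still contribute.

Fourth, I need the lesions measured, because these files cannot show them. I will request a repeat transfer, sorted by genotype and generation on day four or five, for an aldehyde-reactive probe assay. Unrescued cells past their second division should carry the most abasic sites.

Fifth, I will add cleaved caspase-3 and annexin V on day five, expecting more apoptosis in the dim groups.

I will recommend ordering the mouse only if redox-dead matches full-length in restoring proliferation and clearing lesions, with endonuclease-dead failing both. Support for the γH2A.X drop is thin and other groups report mixed results, so Friday's note will ask for that repeat to verify it in our hands.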